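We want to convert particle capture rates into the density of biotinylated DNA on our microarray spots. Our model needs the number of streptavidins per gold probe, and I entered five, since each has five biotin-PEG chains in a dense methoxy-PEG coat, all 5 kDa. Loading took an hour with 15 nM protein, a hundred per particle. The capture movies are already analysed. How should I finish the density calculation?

First measure the probes' loading against a reference made with 3 kDa background PEG and 5 kDa tethers, titrated with streptavidin until capture plateaus. Your equal-length coat conceals biotin, potentially slowing binding to 10²–10³ M⁻¹s⁻¹, so most probes may carry nothing. Entering five could understate DNA density tenfold or more.

Compare washed, concentration-matched batches on identical biotin surfaces, well below the transport limit, and subtract blocked controls. Replace five with m = 5 × (initial rate/reference rate). This assumes linear capture and five proteins at saturation, so check your densities using the reference probes.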